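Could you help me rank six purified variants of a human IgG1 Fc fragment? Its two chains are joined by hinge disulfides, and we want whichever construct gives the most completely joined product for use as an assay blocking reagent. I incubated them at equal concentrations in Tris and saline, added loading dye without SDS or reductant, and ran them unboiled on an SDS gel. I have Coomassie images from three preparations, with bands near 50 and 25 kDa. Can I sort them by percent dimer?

Yes, percent dimer suits your question. Surviving dimer can mislead with human G6PD loaded this way, because the functional enzyme mostly falls apart while variants with impaired structural NADP+ binding persist as slow, defective dimers. Even for G6PD, labs report mixed findings, and you would need to check that reading against activity.

Your chains are linked by disulfides, and Fc has no structural NADP+ site. Correctly joined product is expected to stay dimeric without reductant, so proceed in the usual way.

1. Box the dimer and monomer in each lane of an unsaturated image, and subtract local background.
2. Calculate percent dimer as 100 × dimer / (dimer + monomer).
3. Average the three preparations, show their spread, and compare each variant with the parent construct.
4. Run a heated aliquot in SDS without reductant to confirm covalent joining, and a reduced aliquot to confirm that the upper band collapses to single chains.

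Take forward the construct with the highest reproducible dimer percentage, and try it in your blocking assay.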